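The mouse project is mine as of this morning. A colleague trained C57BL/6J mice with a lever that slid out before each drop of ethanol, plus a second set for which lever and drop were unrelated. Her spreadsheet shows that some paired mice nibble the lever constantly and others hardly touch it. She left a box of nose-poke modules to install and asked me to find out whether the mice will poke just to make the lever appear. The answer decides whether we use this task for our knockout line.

I should run about four daily tests before judging this task. In rats, an ethanol cue's reinforcing effect can be missed initially, turning up in only some later sessions and only in sign-trackers. Stopping after one could make me discard a usable assay.

First I'll mark the lever-engaging mice as sign-trackers. Then I'll replace the port with two modules, balance the active side, and withhold ethanol. Borrowing the rat settings, I'll give 2.5 seconds of lever for each of the first three active pokes, then switch to variable-ratio 2. Each mouse gets 30 minutes from its first active poke, or comes out at 60 without one.

I'll subtract the unpaired active-minus-inactive score from the paired one, modeling group, module and day together. My planned, corrected contrasts will include sign-trackers versus the other paired mice.

Brief habituation is no dependable shortcut, and I can't assume exploration explains a slow start. The delay comes from one rat laboratory, while food cues in others commonly work first time with no habituation mentioned. Mice may differ, so I'll examine all four days before fixing our protocol.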